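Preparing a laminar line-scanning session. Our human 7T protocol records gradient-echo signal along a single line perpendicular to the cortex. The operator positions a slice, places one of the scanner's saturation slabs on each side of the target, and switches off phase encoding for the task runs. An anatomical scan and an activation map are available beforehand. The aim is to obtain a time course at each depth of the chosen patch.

1. Measure the line on phase-encoded images at functional timing, alongside an unsaturated reference. Thick slabs have soft edges, so the line can be several times wider than the displayed gap, and everything surviving enters your depth profile.
2. Begin at or slightly above the intended positive gap G, centring slabs of thickness T at ±(T + G)/2. Some systems give roughly 7–9 mm at +4 mm, whereas others need overlap, for reasons still unsettled.
3. Reduce G stepwise, going negative only while enough centre signal remains, because narrowing saturates the target too.
4. Average about ten cross-line profiles per setting. Record full width at half maximum (FWHM), retained centre signal and leakage (outside signal divided by total). Calculate leakage against both FWHM and intended width, since FWHM flatters broad lines.
5. Keep the narrowest setting with adequate temporal SNR, and report its measured width. Expect 6–9 mm. For about 4 mm, use custom thin, sharp inner bands plus thick outer bands, which spare more signal.
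6. Recheck width, centring and residual fat every session, because the task data cannot show them.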